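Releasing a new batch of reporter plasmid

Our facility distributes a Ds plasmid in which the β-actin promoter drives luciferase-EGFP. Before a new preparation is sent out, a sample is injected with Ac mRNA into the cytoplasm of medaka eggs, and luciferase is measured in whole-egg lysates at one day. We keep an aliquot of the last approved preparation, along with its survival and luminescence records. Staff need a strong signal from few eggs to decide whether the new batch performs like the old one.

Cytoplasmic injection is appropriate for this check. It gives up substantial yield in one-day whole-egg lysates when an ef1αA plasmid could be used, because that construct produces over three times as much activity from the yolk. The material being certified here is a β-actin plasmid, which has no such advantage. Yolk delivery would lower its signal somewhat and kill more eggs, and exchanging the promoter would mean testing a different product. Proceed in the standard way.

1. Measure the concentrations of the new and approved preparations together. An error here could be mistaken for a difference in quality.
2. Dilute each to 10 ng/µL with 100 ng/µL Ac mRNA from a single aliquot, so that the plasmid batch is the only variable.
3. Divide pooled one-cell eggs among the new batch, the approved batch and an uninjected group. Pooling spreads differences between clutches evenly.
4. Turn each cell toward the needle and inject the same volume into its cytoplasm. Alternate between batches in small sets so that egg age favors neither.
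5. Incubate at 28°C for one day, then record survival and the fraction fluorescing. Harvest the groups together, because activity changes with age. Unusual mortality with one preparation may indicate contaminants.
6. Homogenize equal numbers of fluorescent eggs whole, at a ratio of 40 eggs to 50 µL of buffer, and spin down the debris. Treat the uninjected eggs identically to obtain a blank.
7. Read luciferase, subtract the blank, and divide by total protein. Base the comparison on this value, since a weak preparation can still make most eggs visibly green.
8. Repeat on separate spawnings, because injections vary from day to day. Release the batch if its activity and survival, relative to the approved aliquot, fall within the normal variation in the facility's records.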